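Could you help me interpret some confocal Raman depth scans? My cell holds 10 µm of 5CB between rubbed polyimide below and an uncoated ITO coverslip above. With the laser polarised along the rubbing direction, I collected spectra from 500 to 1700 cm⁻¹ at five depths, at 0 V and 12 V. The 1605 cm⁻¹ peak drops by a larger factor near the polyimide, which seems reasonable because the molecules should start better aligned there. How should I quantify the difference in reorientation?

The usual approach compares raw off/on peak ratios, but these mix reorientation with optics. Switching changes the refractive index, shifting and distorting the focus differently at each depth. Your gap could be mostly optical, however well anchoring seems to explain it.

In every spectrum, divide the 1605 cm⁻¹ intensity S by the intensity N of 5CB's polarisation-insensitive 625 cm⁻¹ band, which shares the sampled volume. Then calculate R = (S_off/N_off)/(S_on/N_on) at each depth, propagating the noise in both bands. Claim different reorientation only if the gap survives in R.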